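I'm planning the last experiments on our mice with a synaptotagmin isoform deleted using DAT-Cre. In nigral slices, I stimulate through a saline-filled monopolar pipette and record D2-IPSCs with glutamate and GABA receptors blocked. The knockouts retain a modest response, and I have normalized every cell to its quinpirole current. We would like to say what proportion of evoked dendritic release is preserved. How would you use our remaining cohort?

I would spend it measuring both genotypes with norepinephrine axons suppressed. Your pipette stimulates them too, and their transmitter activates D2 receptors. DAT-Cre spares them, so a small part of the control response can become roughly half of the knockout response. Quinpirole normalization cannot separate two sources acting on one receptor.

Give the same train every minute and average three stable peaks (B). Add 1 µM UK14,304, which inhibits those axons through α2 autoreceptors, and average three steady peaks after about eight minutes (U). Replace it with 1 µM idazoxan for about another eight minutes. The response should climb back toward B, which rundown would not do.

Your estimate is 100 × mean U(knockout) / mean U(control). Treat mice as the replicates, bootstrap them, and include the uncorrected ratio. Look for similar losses in picoamperes across genotypes, with a greater percentage loss in knockouts. If the percentages match, suspect rundown or a direct effect on dopamine neurons.

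Describe the outcome as UK14,304-resistant D2 transmission. Current need not be proportional to release, suppression may be partial, and some synaptotagmin may persist.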